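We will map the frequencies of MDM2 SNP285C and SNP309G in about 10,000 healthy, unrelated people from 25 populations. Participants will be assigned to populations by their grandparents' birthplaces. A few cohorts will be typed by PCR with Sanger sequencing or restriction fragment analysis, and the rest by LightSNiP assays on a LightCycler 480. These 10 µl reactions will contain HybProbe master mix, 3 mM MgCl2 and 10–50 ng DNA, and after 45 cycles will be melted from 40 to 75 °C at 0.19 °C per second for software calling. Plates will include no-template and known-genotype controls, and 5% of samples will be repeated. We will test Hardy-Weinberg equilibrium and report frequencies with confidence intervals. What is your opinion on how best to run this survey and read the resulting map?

Let's start with what the machine sees, which is a probe melting off its target, earlier if there is a mismatch. One mismatch usually shifts the peak by several degrees, which our ramp easily resolves. If SNP285C were absent, we would see only the G peak, while a failed reaction would give no call.

Could the neighbouring SNP imitate that shift? The sites are 24 bases apart, so a short probe centred on one should miss the other, and known 285C carriers will confirm that.

Could mixing methods draw false geography? We would need errors of several percentage points to distort SNP309G, which is unlikely with clear peaks and genotype controls. SNP285C is rare enough for a few miscalls to matter, and Hardy-Weinberg testing would barely notice them. However, 285C travels on the 309G haplotype, so any carrier called 309TT flags a probable error.

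We can run the survey as planned, mixing populations across plates, using some repeats to compare methods, and sequencing ambiguous or geographically surprising carriers. We should read differences beyond sampling error as real, report the 285G/309T, 285G/309G and 285C/309G haplotypes, and treat zero carriers among 100 people as an allele frequency below roughly 1.5%.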